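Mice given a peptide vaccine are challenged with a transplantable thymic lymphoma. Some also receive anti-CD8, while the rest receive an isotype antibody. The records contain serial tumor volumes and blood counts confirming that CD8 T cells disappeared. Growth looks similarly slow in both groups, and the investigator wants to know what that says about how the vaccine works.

Approximate tumor growth as exponential, with net rate g before any CD8 attack. If CD8 T cells kill at rate k, log volume under isotype rises with slope g − k.

Depletion removes k. However, if the lymphoma also carries CD8, the antibody may kill it at rate a, giving slope g − a. Therefore:

Depleted slope − isotype slope = k − a.

Matching curves thus fit both an irrelevant subset and an important subset whose killing the antibody has replaced. Blood counts cannot distinguish these cases. Unvaccinated mice given antibody or isotype can reveal an independent effect, but subtracting it is unreliable, because real immune control varies with tumor burden.

We therefore need conditions in which a is zero. Stain the challenge cells and tumor from untreated animals with the injected clone, using Fc blocking, viability staining, isotype and splenocyte controls, and excluding host lymphocytes. Negative staining supports the ordinary interpretation. Positive staining calls for another design, validated in this model, such as transferring negatively selected immune T cells with or without CD8 cells into naive recipients. Meanwhile, the subset's role is undetermined.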